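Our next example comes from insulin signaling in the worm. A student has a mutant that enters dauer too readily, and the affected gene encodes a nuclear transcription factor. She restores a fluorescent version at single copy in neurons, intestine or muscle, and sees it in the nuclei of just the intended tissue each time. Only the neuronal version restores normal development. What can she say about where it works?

With a convertase, we would hesitate, because those enzymes may be secreted and sometimes rescue from tissues lacking detectable substrate. Reports are mixed, so you would check your phenotype using several tissues and local gene removal. But her protein is a transcription factor, and she can see it sitting in the intended nuclei. It acts in the cells that make it. She should compare dauer frequencies with the mutant and wild type as usual, and conclude that its activity in neurons is sufficient for normal development.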